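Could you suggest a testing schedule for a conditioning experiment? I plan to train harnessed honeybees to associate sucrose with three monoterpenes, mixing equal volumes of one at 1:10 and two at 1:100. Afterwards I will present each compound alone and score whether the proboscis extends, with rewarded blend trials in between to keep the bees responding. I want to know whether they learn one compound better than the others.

Test all three compounds at 1:1000 before presenting any at training strength. With blends like yours, only the dominant compound matches the blend in that opening round. Later, at 1:100 and 1:10, all three match it, hiding the unequal learning. Strong puffs may release responses to poorly learnt odours, or the intervening rewards may teach the minor compounds. I would abandon extra learning as the sole explanation if bees tested strong straight after training already answered all three equally. Both possibilities call for the same schedule, so put 1:1000 first.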